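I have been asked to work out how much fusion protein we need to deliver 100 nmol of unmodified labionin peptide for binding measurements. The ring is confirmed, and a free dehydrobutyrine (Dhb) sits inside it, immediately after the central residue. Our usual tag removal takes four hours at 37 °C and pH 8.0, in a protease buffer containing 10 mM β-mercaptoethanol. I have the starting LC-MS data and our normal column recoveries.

Column recoveries alone won't give me the answer, because the buffer may consume most of the product. My instinct was to treat Dhb as safe, especially next to a quaternary carbon. Yet this is the very position that labionin can activate toward thiols, probably through distortion. Stability of a linear version would offer me no reassurance.

Taking 0.3 to 0.5 per hour as a provisional rate, the surviving fraction after four hours is exp(−4k), or only about 15 to 30%. I would need roughly three to seven times more material, so changing the buffer makes better sense.

That rate comes from only one scaffold, and I should get my own. I'll hold 10 µM peptide in 20 mM Tris, pH 8.0, with 10 mM β-mercaptoethanol at 37 °C, sampling at one and five hours. The +78.01 Da peak's share of adduct plus parent gives f, assuming equal response, and k = −ln(1 − f)/t should match across samples.

Meanwhile, I'll try thiol-free cleavage, check the intact mass, and size the preparation from that recovery.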